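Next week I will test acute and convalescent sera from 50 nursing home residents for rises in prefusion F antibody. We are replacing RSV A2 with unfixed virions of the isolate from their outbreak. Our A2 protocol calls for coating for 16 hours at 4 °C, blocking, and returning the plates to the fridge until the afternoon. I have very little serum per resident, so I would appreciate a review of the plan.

Change the coating step before you spend any serum. Try PBS at a controlled 20 °C for one to two hours, then block and add samples straight away. Keep it brief, as prefusion F fades at this temperature too.

Success with A2 says little about your outbreak virus, because many clinical isolates tolerate 4 °C worse than 20 °C. Your schedule adds up to nearly a day of cold, enough for a sensitive isolate to lose much of its prefusion signal with total F intact. You would probably underestimate the antibodies you are looking for.

Little is known about plate-bound virions, so rehearse without serum. Test both temperatures at 0, 12, 16 and 24 hours, include the short coat, and account for any cold purification. Read at least three wells with prefusion-specific AM22 (P) and three with palivizumab (T), subtracting blanks. Express P/(P + T) relative to time zero, and pick the condition that preserves it best with adequate T. Keep your old schedule only if the index holds through its full length. Carry both controls on every serum plate.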